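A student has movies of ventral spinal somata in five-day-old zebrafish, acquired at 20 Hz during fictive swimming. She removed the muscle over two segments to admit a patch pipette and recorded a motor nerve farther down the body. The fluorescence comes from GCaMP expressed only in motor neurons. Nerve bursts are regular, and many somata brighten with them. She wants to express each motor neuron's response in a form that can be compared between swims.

A hasty verdict would wrongly discard these movies as contaminated by interneurons because the cord was exposed. Whether that can happen follows from where the light originates.

Write a soma's measured brightness as M = B + A·g(c), where B is background, A reflects the amount of indicator, and g(c) describes its dependence on calcium. Only cells with A above zero report activity.

With a bath-applied AM dye, access determines A. Opening the cord may let interneurons load, which is why one removes only skin and soaks intact muscle for an hour, apparently letting motor axons take up the dye.

Here, gene expression determines A. Removing muscle cannot put GCaMP into interneurons, so ordinary analysis applies.

Subtracting background gives F = A·g(c). Averaging about ten resting frames gives F0 = A·g(c0). Therefore:

ΔF/F = (F − F0)/F0 = [g(c) − g(c0)]/g(c0).

The amount of indicator cancels. She should calculate this ratio for each soma, check a starting threshold of 10% against resting noise, and compare responses aligned to the nerve bursts.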